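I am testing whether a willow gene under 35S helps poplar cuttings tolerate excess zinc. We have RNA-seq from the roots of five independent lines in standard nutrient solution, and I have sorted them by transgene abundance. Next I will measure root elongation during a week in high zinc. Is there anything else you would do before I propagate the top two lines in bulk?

First find out which lines express best in zinc. Stress can lower a 35S-driven transcript and mask real tolerance, although how commonly is unknown. Sequence roots from all five lines and wild type, with and without your assay dose, during the scoring week. Use at least three independent pools each, and count only reads that distinguish the transgene from poplar's own genes. Propagate the lines with the highest normalized counts in zinc, and report zinc-to-control ratios alongside elongation. If expression falls across lines, treat a negative result as inconclusive.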